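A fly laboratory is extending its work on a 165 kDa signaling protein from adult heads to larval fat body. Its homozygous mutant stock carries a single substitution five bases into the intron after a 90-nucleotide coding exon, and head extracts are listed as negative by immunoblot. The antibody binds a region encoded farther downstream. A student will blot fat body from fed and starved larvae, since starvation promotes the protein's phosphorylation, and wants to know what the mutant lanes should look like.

The prediction follows from how a transcript becomes a band.

The substitution leaves the coding exons and the first two donor bases unchanged. Each transcript can therefore be spliced normally, skip the exon, or be processed unproductively. Call the first two fractions n and s.

Skipping 90 nucleotides removes 30 codons and preserves the frame, so the downstream epitope remains. The mass falls by about 30 × 0.11 = 3.3 kDa, which may be invisible at 165 kDa. Both products can thus contribute to one band. If transcription, translation and stability are otherwise unchanged, its strength relative to wild type is roughly n + s.

A blank head lane shows only that this signal fell below that assay's detection limit. Splicing, expression and sensitivity can all differ in the new experiment, so carrying the blank over to fat body is unjustified. Starvation is also unnecessary for either product to form. The student should therefore expect a band, perhaps weak, in both fed and starved mutants. Mouse GCN2 Atchoum fits this reasoning, being reported absent in macrophages yet present in fibroblasts with or without UV, although whether cell type or sensitivity accounts for that is unsettled.

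An observed band can also contain unrelated protein. Separating the two requires a sample with no target, so run fat body from wild type, the mutant and a validated deletion on one membrane, fed and starved, lysed in denaturing buffer. A band missing only from the deletion is residual protein. One common to all three suggests cross-reactivity.

Phosphorylation signal depends on both abundance and modification, so its absence cannot prove that protein is absent. Probe total and phosphorylated forms on separate membranes, because peroxide quenching leaves the first antibody in place.

Finally, signal scales with loading, which gives:

Residual fraction = (mutant band / mutant loading) / (wild-type band / wild-type loading).

A specific band does not prove function, but it means that experiments requiring complete absence need the deletion.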